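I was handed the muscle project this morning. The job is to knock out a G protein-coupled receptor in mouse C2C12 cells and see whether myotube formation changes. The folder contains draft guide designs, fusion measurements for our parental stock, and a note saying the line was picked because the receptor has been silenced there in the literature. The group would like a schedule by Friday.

Cloning will take weeks, and nothing here tells me how much receptor these cells make. The precedent doesn't, since a control scaled to one looks the same at any abundance. If the gene is silent, I could mistake ordinary clonal variation for its function.

I'll first pull control samples from several unrelated C2C12 RNA-seq studies. I need both myoblasts and differentiating cultures, because differentiation might switch the gene on. For each, I'll take receptor / protein-coding total × 1,000,000 and put Tbp beside it. If the receptor keeps falling under about one part per million while Tbp is easily seen, I'll believe that over one paper and propose another model.

Our own cells get the last word. I'll run intron-spanning qPCR across differentiation, with expressing tissue, no-reverse-transcriptase and no-template controls. Mid-thirties Cts or a five-cycle lag behind Tbp would worry me, though neither is a sharp boundary. I also need an antibody that distinguishes positive from negative lysates.

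Friday's schedule will say that editing begins only after expression is clear.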